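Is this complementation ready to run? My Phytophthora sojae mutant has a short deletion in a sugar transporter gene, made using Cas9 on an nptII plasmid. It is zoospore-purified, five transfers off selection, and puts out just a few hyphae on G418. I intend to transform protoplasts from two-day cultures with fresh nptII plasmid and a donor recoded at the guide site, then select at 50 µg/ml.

Most people would ask about persistent Cas9 attacking the donor, but your recoding covers that. My concern is that the plan needs an earlier activity to have ceased, and you only know that it has declined. Whatever continues will raise your baseline. In trypanosome labelling experiments, for instance, diluting the radioactive amino acids sometimes fails to end incorporation, possibly because cells hold a reserve, and protein transport then looks too slow.

Those few hyphae suggest that your first nptII is still being expressed. Expect many resistant colonies that never took up plasmid, and a lot of wasted genotyping.

So it isn't ready yet. Reusing G418 works when both resistance and transcript are entirely gone. The DNA itself may remain, and won't stop the incoming marker from working. Keep transferring without drug, preferably with sibling mutants too, until one gives no hyphae at 50 µg/ml. Check that RT-PCR detects actin but no nptII, using a resistant line for comparison. Go ahead when no-plasmid protoplasts regenerate well on plain medium and leave the G418 plates empty.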